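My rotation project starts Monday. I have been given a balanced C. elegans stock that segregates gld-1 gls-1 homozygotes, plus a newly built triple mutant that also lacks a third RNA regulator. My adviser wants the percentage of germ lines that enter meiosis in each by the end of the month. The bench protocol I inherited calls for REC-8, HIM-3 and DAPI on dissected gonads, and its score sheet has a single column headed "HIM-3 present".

That single column will not work. In gld-1 gls-1, HIM-3 cannot be detected even though the cells go into meiosis, so I could write down zero when the answer is essentially all of them. Taking away RNA regulators can silence a marker and leave the transition itself in place. Nobody knows the mechanism here.

My priority is therefore to get anti-phospho-SUN-1. I must check that it recognizes only the phosphorylated form, because SUN-1 itself is already present in premeiotic nuclei.

On Monday I will pick mid-L4 homozygotes, and about 24 hours later I will dissect and stain for phospho-SUN-1, REC-8 and DNA. The triple mutant gets HIM-3 as well, in a separate batch if the antibodies clash. The HIM-3 problem is established for only one pair of alleles, and related genotypes need not behave alike.

I need wild type to show that each antibody works and GLH-2 to show that mutant gonads are permeable, remembering that neither tells me whether a mutant makes the marker. My negative control will be gld-3 nos-3. I will skip gld-2 gld-1, where I should expect some entry in roughly two thirds of germ lines.

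My new sheet will ask three questions, reading from the distal end.

1. Does nucleoplasmic REC-8 weaken markedly at some point, allowing for what stays on chromosomes?
2. Do crescent-shaped nuclei appear there?
3. Do the nuclei beyond have envelope phospho-SUN-1, in more than the odd cell that could be dividing?

Three yeses make a positive, with or without HIM-3, pachytene or gametes, since cells may enter and later give up. Nucleoplasmic REC-8 from end to end, with no meiotic shapes or staining, makes a negative. If only the third answer is no, I will withhold the call until I have tried an independent marker.

My adviser will get positives over total for each strain, the markers listed, and a note that these numbers say nothing about proper axis formation or finishing meiosis.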